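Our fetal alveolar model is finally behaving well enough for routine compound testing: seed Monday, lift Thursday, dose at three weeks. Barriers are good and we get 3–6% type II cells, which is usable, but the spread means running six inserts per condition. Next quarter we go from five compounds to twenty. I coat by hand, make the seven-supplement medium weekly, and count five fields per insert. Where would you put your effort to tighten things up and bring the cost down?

I'd start with the counting. At 4%, scoring 500 cells finds only 20 positives, so sampling alone could produce most of your spread. Recount different fields on a few existing inserts to check, then automate tile scans of at least 5,000 cells each. If the inserts then agree, you could drop to three or four per condition.

I'd also try lifting one batch on day 14, still dosing at three weeks. Fetal type II cells tend to accumulate better submerged, and more positives means less counting noise. The gain varies with lot and medium, so compare HTII-280 counts and barriers with your Thursday lift before switching.

If the variation is real, I'd tackle these next:

- Bank one cell lot at one passage for the quarter, and standardize seeding density so cultures reach the lift at the same stage.
- Freeze single-use supplement aliquots, and coat in batches from one mix.
- Share vehicle controls across compounds on each plate, and normalize to them.

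Leave the recipe alone during scale-up, since saving inserts will probably outweigh dropping a supplement.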